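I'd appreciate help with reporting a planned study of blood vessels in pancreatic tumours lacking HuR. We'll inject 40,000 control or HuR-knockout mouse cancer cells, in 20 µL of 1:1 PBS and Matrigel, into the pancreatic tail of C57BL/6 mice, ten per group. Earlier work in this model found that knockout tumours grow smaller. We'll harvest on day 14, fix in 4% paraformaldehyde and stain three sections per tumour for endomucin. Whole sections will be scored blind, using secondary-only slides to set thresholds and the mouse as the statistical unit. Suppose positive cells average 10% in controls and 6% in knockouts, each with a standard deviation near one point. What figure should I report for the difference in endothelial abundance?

I'm comparing two fractions, so I first want to know what else could differ between their denominators. Losing HuR might change cancer cell packing or immune infiltration, diluting an unchanged endothelial population. But to turn 10% into 6% that way, knockout tumours would need about 1.7 times as many total cells per unit area. That is a large change for already cellular tissue, and nothing here points to it. Endomucin-positive cells per square millimetre, taken from the same images, would show it readily.

Then I think about size, since the knockouts will probably be smaller on day 14. Using a percentage already accounts for the amount of tissue scored, although it doesn't equalize composition. Smaller tumours have proportionally more vascular rim and usually less poorly perfused core, which would tend to raise their endothelial fraction and work against this result. Residual Matrigel could also occupy more of a small tumour, but acellular gel adds nothing to a cell count. I would outline the tumours consistently, excluding normal pancreas and necrosis, and I wouldn't expect size alone to manufacture a drop this large. Whether reduced vascularity causes or follows slower growth is a separate question from how much the groups differ.

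That leaves the arithmetic. With ten mice per group and standard deviations near one point, the standard error of the difference is about 0.45 points. With 18 degrees of freedom, the 95% margin is about 0.94 points.

I would report that endomucin-positive cells fell from 10% to 6% of cells in day-14 tumours, a difference of 4 percentage points (95% confidence interval roughly 3.1 to 4.9), or a 40% relative reduction. I'd describe this as endothelial cell fraction and give tumour sizes alongside it.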